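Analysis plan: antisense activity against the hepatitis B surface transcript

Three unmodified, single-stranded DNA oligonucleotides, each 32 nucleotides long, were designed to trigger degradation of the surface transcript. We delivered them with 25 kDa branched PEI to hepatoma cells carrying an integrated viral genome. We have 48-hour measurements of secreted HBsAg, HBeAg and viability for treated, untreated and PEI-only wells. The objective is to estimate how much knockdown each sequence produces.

These oligonucleotides are of a length that, in complex with branched PEI, can roughly halve secreted HBsAg regardless of targeting, while sparing viability and HBeAg. PEI-only wells miss this activity, as would naked DNA or PEI with plasmid. Evidence for its size is limited, so we will measure it in a repeat experiment.

1. Each candidate will be titrated beside a non-targeting complex matched for length, strandedness, backbone, dose and PEI-to-DNA mass ratio. We will not assume that low doses remove the background.

2. The primary endpoint will be 1 − T/C, where T and C are HBsAg signals with targeting and matched control complexes. Because this assumes that the effects multiply, both signals will also be reported as percentages of untreated.

3. We will repeat the comparison with another carrier, confirming uptake with a fluorescent oligonucleotide and preferring a carrier whose control stays near untreated values.

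4. We will measure target RNA and report HBeAg separately.

A candidate will count as specific only if it lowers HBsAg and its transcript relative to the matched control and works with the second carrier.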